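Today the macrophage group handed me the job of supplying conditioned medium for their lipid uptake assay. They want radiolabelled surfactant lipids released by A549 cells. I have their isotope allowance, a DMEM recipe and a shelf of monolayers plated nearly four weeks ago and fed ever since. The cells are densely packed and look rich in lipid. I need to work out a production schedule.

I must start fresh dishes and collect at about day 7. That is roughly when A549 secretion per unit protein is greatest. The shelf cultures are tempting, but their fat stores and stalled growth go with metabolic failure, and they will make hardly any phosphatidylglycerol. Even strong SP-A staining wouldn't change my mind. I could end up feeding the macrophages dead-cell membranes and calling it surfactant uptake.

Each batch will begin at 3,000 cells/cm² in low-glucose DMEM with 10% serum, with a feed on day 3. From day 5 to day 7, it gets serum-free medium with 0.5 µCi/mL carbon-14 acetate. I'll extract an aliquot and record lipid counts per mL times volume, both as total yield and divided by cell protein. An unlabelled sister well must look healthy by annexin V and propidium iodide before I hand anything over.

Day 7 is an estimate, and the best output per biomass needn't be the best per dish. I'll bracket it with days 4 and 10 once, then meet demand by plating more dishes.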